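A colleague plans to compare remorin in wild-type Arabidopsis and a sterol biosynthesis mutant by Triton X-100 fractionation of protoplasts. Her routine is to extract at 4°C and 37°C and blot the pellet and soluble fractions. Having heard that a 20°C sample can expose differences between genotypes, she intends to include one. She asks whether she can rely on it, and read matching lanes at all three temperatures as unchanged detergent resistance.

The extra sample is worth having. Without it, genotypes that pellet cold and dissolve warm appear equivalent even when they dissolve at quite different temperatures. This happens with acylated GFP reporters in Lotmaria passim, where 20°C leaves them mostly in the wild-type pellet but solubilizes them in the LpBBS2 mutant.

She should put less trust in the number itself. It works for that mutant and a pair of related reporters, whereas remorin in plant membranes could dissolve over another range. Two fully soluble samples at 20°C, or two fully insoluble ones, would be as uninformative as the endpoints.

She should first extract equal numbers of protoplasts together at all three temperatures, confirm that a cytosolic marker stays soluble, and load equal proportions of each fraction. If remorin has dissolved in both genotypes, the middle temperature must come down. If it has not started dissolving in either, it must go up. She should then fix it, compare pellet-to-soluble ratios across independent preparations, and report no detectable change only if those agree where remorin is partly dissolved.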